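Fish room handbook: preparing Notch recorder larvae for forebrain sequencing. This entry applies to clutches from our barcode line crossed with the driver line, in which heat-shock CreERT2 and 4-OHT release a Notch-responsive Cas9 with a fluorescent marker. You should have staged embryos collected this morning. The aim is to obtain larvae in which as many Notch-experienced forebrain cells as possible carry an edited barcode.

1. At 8 hours post-fertilization, apply 37°C for 35 minutes, then hold overnight at 28.5°C in 10 µM 4-OHT. This starts recombination, but alone edits only around one barcode in five.
2. At 24 hours, load one carrier per PCR tube in 100 µl of 10 µM 4-OHT, so newly made CreERT2 always meets drug.
3. Thermocycle 16 times between 37°C (25 minutes) and 28.5°C (45 minutes). This step matters most, bringing editing to around four in five. Each pulse seems to recombine few cells, and a couple of widely spaced extra shocks adds little. Leave lid heating off to avoid overheating.
4. Renew the drug after cycle four to maintain exposure.
5. Near 48 hours, finish with four hours in dishes of 10 µM 4-OHT at 28.5°C. Wash and keep fluorescent larvae, since they express Cas9.
6. Save short amplicons during library cleanup, because cycling produces larger deletions.
7. Validate each new cross, because these expectations rest on few fish. Sequence single-shock and no-drug cycled controls, and monitor survival to day six, although extra deaths are not expected.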